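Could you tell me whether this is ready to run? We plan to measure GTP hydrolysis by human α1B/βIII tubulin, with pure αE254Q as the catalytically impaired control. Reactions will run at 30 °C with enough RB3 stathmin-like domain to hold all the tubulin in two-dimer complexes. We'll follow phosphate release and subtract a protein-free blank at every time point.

Background phosphate from the GTP is the common worry, and your timed blanks deal with it.

I did pause over a preparation in which every subunit is mutated. In a polymer, small defects repeated many times probably reinforce one another. Microtubules of pure αE254Q grow too fast and curve, which is why people imitating the GTP cap use about 20% Q with 80% αE254N.

That trouble needs a lattice, though, and your RB3 prevents one from forming. Each complex stops at two dimers, with no neighbouring protofilaments. All you ask of the mutation is that it remove the catalytic glutamate between those dimers, which it does. Run the assay as written, with pure αE254Q.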